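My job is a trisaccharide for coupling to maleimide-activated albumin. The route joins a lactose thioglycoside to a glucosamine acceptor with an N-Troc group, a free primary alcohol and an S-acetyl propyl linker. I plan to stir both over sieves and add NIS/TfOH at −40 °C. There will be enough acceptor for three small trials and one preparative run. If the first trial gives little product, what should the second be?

My instinct would be a different activator. But all the usual candidates work by seeking the same element, and that element is in both of my partners. When a reagent can go astray at a second site, replacing it with another of similar tastes is likely to preserve the problem.

The intended target here is the thioglycoside sulfur, and the other one sits in the S-acetyl group. I'd have dismissed a distant thioester, yet such acceptors can give hardly any product on premixing, with p-TolSCl/AgOTf as well as NIS/TfOH. Probably the promoter attacks them, though that hasn't been demonstrated. A promoter screen could eat my remaining trials and leave me wrongly blaming the lactose donor.

So the next trial changes the order of addition, letting the donor exhaust the promoter before any thioester is present. I'll take the donor alone, at 0.1 M in dry dichloromethane over sieves, to −78 °C. AgOTf (3 equivalents) goes in, then after five minutes p-TolSCl (1.0, measured carefully). When TLC shows no donor, I'll add the acceptor (0.9) down the cold wall and warm to −20 °C over an hour.

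About 70% is attainable, but the precedent is slim, so I'll count on 50% until I've weighed mine. Vanishing acceptor won't prove coupling; I need the right mass and the thioester carbon near 195 ppm. If the activated donor won't survive until the acceptor arrives, I'll switch to an imidate or install the sulfur after glycosylation.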